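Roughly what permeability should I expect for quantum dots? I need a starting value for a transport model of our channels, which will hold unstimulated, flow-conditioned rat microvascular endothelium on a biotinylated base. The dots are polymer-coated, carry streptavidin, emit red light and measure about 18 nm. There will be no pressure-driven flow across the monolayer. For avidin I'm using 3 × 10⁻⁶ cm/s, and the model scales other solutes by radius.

Scaling by radius carries a hidden assumption, which is that every solute moves through one set of pores. The calculation then charges each newcomer for slower diffusion and a tighter fit. If a solute has access to a parallel pathway, the equation has no term for it, and adjusting the pore width won't supply one.

In your model the pores are the clefts between cells, which suits avidin. Dots of this type, though, show up across the cell bodies, sparing the nuclei, and so appear to go through the cells. The amphiphilic polymer is a possible explanation, but no more than that. Your scaling would put them near 1 × 10⁻⁶ cm/s, roughly ten times too low, or lower still if it includes pore hindrance. If you then fitted the model to measured dot flux, it would invent wide gaps in an intact monolayer.

Keep the radius rule for tracers that share the junctional route, and give the dots an independent term. Start it near 1 × 10⁻⁵ cm/s, or around four times avidin. That is an empirical figure for these cells and this formulation, so don't carry it over to other coatings or intact vessels.

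To get your own value, perfuse about 0.1 µM dots in 1% albumin, record luminal intensity I₀, and follow the deposited signal I for twenty minutes. Use P = (dI/dt)(V/A)/I₀, where V/A is the channel's volume-to-area ratio. Because dots lodged in thin cytoplasm look much like captured ones, label the parameter apparent until you've checked that the signal survives cell removal.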